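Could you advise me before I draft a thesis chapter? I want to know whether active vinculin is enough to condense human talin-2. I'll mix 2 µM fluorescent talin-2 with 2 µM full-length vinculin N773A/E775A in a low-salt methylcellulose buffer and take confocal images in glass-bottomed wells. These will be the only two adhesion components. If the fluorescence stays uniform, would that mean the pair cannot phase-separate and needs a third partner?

That conclusion would write off a pair that does condense. Vinculin's head grips its tail through two contacts, and in crowded, low-salt solution talin-2 forms droplets when both are disrupted, but not when only one is. N773A/E775A targets just one, so it will probably fall short. Uniform fluorescence would tell you only about that mutant under your conditions.

Here is how to answer your real question.

1. Add K944Q, R945Q and K1061Q to your construct, giving full-length vinculin with five mutations. Don't substitute the talin-binding D1 fragment, which makes no droplets.

2. Prepare two negative controls: wild type, and the five-mutation protein with A50I added to block talin binding.

3. Use full-length talin-2 carrying L435G to limit cleavage, and keep your label on the talin.

4. Make a buffer of 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP). Include 15 mM glucose, 20 µg/mL catalase and 100 µg/mL glucose oxidase.

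5. Set up all four vinculins, including your present mutant, at two or three protein concentrations. Match the final salt, counting what comes in with the stocks, because salt can itself open talin and promote condensation.

6. Premix the proteins, dilute into buffer and image after one hour at room temperature.

Expect micrometre-sized droplets with the five-mutation protein. If the controls are clear, that shows no third adhesion component is needed. If N773A/E775A also gives droplets while the controls stay clear, one disrupted contact suffices under your conditions. Droplets in the controls suggest nonspecific condensation or already-open talin, so check the salt and the talin preparation and repeat.

Build the chapter around this four-way comparison, and start by cloning the three tail mutations.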